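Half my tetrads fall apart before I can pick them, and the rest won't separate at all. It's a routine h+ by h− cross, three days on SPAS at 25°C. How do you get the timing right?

Pick the asci earlier, while they are still intact, and let them break down on the dissection plate. At three days you probably have a mixture of overripe asci and ones whose walls haven't yet dissolved.

Try two days on SPAS. Spread a little of the cross on YES and move asci with four distinct spores to marked positions. Incubate for three to five hours at 37°C, or overnight at about 18 to 20°C for temperature-sensitive strains, then dissect.

If some still hold together, give them another hour and tap the stage gently with the needle touching them. Skip any that remain stubborn, as they were probably immature. Setting up crosses on consecutive days gives you a backup, and a plate at the right stage keeps for a few days at 4°C.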